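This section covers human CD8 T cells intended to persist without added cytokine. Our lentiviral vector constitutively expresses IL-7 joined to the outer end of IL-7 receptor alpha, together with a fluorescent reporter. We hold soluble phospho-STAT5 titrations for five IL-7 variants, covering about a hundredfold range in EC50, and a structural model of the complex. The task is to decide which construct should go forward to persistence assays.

1. Clone the whole series, including variants that look too weak. Once tethered, a weak ligand can sustain signaling while the most potent leaves cells effectively starved. High local concentration ensures neither equal signaling nor lasting receptor availability.

2. Pair every variant with several linkers spanning the modeled gap, varying length and composition. The best linker can differ between ligands.

3. Withdraw cytokine alongside starved and fed controls. Read phospho-STAT5 when expression appears and around day three, to distinguish early failure from decline. Include untransduced neighbors to detect spillover.

4. Divide the reporter-positive fraction on withdrawal day five by that on day one. Choose on this ratio, confirmed by Bcl-2 and dye dilution, because one positive stain does not establish survival.

5. Diagnose failures before raising affinity. A fading peak with SOCS2 and CISH induced suggests feedback. If transgene RNA is present without signal or induction, compare surface and total fusion protein.

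6. Confirm that the winner still responds to native cytokines, and restrict expression to the intended cells, since others could also persist.

Evidence for reversal is narrow and comes from mouse IL-2, so let this screen decide for IL-7.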